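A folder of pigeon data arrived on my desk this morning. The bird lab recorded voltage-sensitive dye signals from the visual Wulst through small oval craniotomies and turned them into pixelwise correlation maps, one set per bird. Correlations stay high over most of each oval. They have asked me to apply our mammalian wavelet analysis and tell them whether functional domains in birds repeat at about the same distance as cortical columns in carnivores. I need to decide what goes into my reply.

I will start by filling each bird's oval with one constant value and analyzing it exactly like the real maps. The oval's border alone can produce a column-sized wavelength, so an apparent match to carnivores could just reflect the craniotomy.

Then I will test real against flat estimates, paired by bird, and send both with a confidence interval for the gap. The species comparison goes ahead only with a clear gap and visibly repeating domains. Failing that, my reply is that these data establish no spacing, though domains may still exist.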